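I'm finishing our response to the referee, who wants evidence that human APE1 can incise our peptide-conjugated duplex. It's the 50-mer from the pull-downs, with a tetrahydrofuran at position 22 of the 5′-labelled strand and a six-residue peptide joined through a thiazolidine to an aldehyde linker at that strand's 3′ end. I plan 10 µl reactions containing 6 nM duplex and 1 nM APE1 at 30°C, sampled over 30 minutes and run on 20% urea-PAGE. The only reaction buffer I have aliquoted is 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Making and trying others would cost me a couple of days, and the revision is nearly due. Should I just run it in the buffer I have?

Let's start with whether this buffer could give us a false negative. APE1 needs magnesium and works well near pH 7.5 at modest salt, so 10 mM MgCl2 and 50 mM NaCl are ordinary incision conditions. BSA helps keep dilute enzyme active, and 30°C is comfortable for both the protein and a 50-mer duplex. We might want less magnesium if we were studying its 3′ exonuclease activity, but the referee asked about incision.

Next, our substrate carries a peptide and a linker that a standard APE1 substrate lacks. Could the buffer remove them, leaving us measuring cleavage of plain DNA? That deserves thought, because incision just 5′ of position 22 gives the same labelled 21-mer whether or not the peptide is attached. DTT would be a real problem for a disulfide linkage, but a thiazolidine has no disulfide to reduce. The ring can open reversibly, and reagents such as methoxyamine can drive it apart by trapping the aldehyde, especially in acid. We have no comparably effective trap here, and substantial loss in 30 minutes at pH 7.5 is unlikely.

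Could the peptide obstruct the enzyme, or could APE1 trim it off first? Six residues sitting 28 nucleotides from the lesion are well outside the enzyme's footprint there, and incision at a tetrahydrofuran is normally far faster than processing of a 3′ end. Nor should the buffer create a convincing product by itself, because tetrahydrofuran cannot undergo the elimination that breaks natural abasic sites.

With only six substrate molecules per enzyme, we may well see the reaction largely finished by the first time point. That would spoil a rate measurement, but it would answer this referee perfectly well. Nothing here suggests that two days of buffer trials would change the conclusion.

So yes, we should run it in the buffer you have, and I am very confident that it is suitable. We'll include a no-enzyme sample held in that buffer for the full 30 minutes, so the figure shows that the 21-mer depends on APE1.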